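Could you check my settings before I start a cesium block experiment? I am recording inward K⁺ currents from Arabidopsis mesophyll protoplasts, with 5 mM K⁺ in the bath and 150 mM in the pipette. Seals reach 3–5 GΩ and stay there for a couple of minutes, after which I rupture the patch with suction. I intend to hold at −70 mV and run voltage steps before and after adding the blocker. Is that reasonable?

Yes, go ahead at −70 mV. Negative holding is a concern when Arabidopsis leaf protoplasts slip into whole-cell mode before a gigaseal exists. Those cells often develop a runaway inward current, and are better kept at 0 mV while settling and between pulses. Yours have stable seals of several gigohms before you rupture the patch, so that precaution is not called for. Let the pipette solution equilibrate, check access resistance, and record the control steps. Then add cesium, repeat them, and wash out, correcting your voltages for the junction potential as usual.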